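A larger NMR integral from a fecal extract is easily taken to mean more metabolite. It may instead mean a higher baseline, probably from residual macromolecules, because integration collects everything under the peak. Even sharp spectra can give false differences between groups in this way.

A flash in damaged cochlear tissue is just as easily taken for calcium. Some of it can occur without any calcium indicator, probably because cell shrinkage changes how the tissue handles light. In each case, the specimen supplies signal of its own exactly where the target is measured.

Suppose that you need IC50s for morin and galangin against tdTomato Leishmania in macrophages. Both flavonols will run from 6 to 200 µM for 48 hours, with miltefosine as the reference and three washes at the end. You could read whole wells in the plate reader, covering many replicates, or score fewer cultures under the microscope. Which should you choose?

A whole-well reading pools light from the reporter and from anything else that the treatment leaves behind. When that remainder grows with dose, it distorts the curve itself. Here the parasites are the peak and the treated macrophages are the raised baseline, bright without a reporter as the cochlea can be. Inhibition will read low, and an active compound may yield no IC50.

Choose microscopy. Flavonol aglycones can obscure even a red reporter at tens of micromolar, probably by remaining with the cells, and washes and blanks may not cure this. A good miltefosine curve does not exclude it.

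1. Infect and treat chamber slides, then fix and stain with Giemsa.
2. Count amastigotes in 200–500 macrophages per culture under oil immersion.
3. Multiply percentage infected by mean amastigotes per infected cell, and fit the IC50 to this index relative to vehicle.
4. Before using any fluorescence data, read washed, uninfected macrophages at every dose. Reject doses where their background exceeds vehicle variation, or where infected wells brighten with dose.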